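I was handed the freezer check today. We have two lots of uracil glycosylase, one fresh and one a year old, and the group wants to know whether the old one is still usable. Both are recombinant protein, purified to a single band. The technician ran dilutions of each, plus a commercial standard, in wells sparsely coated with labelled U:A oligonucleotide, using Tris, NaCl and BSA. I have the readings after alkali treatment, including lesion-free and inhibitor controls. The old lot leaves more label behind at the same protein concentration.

Both lots are purified protein, and that decides how I read this plate. Poor cleavage of a sparse, tethered substrate would worry me with crude nuclear extract, where other DNA-binding proteins probably cover the oligonucleotide and inhibition grows above something like 0.5 µg per well. For extract I would want competitor DNA in every well. These tubes contain no such mixture, and purified glycosylase works without competitor. I can use the existing readings and do an ordinary potency calculation.

First I will look over the controls. The lesion-free wells should have kept their label, and uracil glycosylase inhibitor should have prevented most of the loss, assuming this is the usual UNG-type enzyme. That tells me I am measuring uracil excision.

Then I will fit the commercial standard to y = A·exp(−Bx) + C. Here y is the label remaining, x is activity in units, A is the removable signal, B sets how quickly it falls, and C is the floor.

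Next I will convert each dilution of both lots with x = −ln[(y − C)/A]/B. I will drop wells near the floor, because once the substrate is nearly used up, very different amounts of enzyme give almost the same reading.

After that I will plot units against nanograms for each lot and keep the range that forms a straight line through the origin. Each slope is a specific activity, and the replicates will tell me how precise it is.

Last, I will divide the old slope by the fresh one. If the ratio is clearly below one, the old lot really is less active. I cannot blame storage for certain without its original value, but I can relabel the tube with its present units per microlitre and tell the group how much more to pipette.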